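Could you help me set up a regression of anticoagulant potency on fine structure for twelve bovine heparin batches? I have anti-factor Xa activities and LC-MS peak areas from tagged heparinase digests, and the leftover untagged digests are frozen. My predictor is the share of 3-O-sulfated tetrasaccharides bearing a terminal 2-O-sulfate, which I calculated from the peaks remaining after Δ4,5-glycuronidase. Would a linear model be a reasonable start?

Yes, but rebuild the predictor first. It is probably inflated, because glycuronidase leaves many such tetrasaccharides intact even when position 2 is unsulfated.

Treat fresh aliquots with Δ4,5 2-O-sulfatase alone, and identify peaks that give way to differently retained products 79.96 Da lighter. Then thaw the untagged digests and confirm that those compounds absorb maximally about 2 nm below free 2-OH references, near 232 nm.

Sum their original areas and divide by the total 3-O-sulfated tetrasaccharide area. Fit your line to that share, then refit with doubtful peaks counted as sulfated to see whether they matter.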